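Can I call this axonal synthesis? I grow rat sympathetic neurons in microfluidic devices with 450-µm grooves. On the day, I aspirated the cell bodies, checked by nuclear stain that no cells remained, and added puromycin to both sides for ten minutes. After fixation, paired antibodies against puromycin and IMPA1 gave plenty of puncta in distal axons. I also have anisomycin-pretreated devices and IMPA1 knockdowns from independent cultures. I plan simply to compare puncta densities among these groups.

Puncta like these arise when a ribosome attaches puromycin to a growing chain and your two antibodies later bind close together on that product. They show where the tagged chain was at fixation. In intact neurons bathed in puromycin, that leaves the origin uncertain. Cell bodies make abundant protein, and fast transport can cover hundreds of micrometres during a short pulse. In that situation you would label only the axonal side and check for crossover in each direction.

You, however, removed the cell bodies before adding puromycin. Anything they exported earlier carries no tag, and they were gone when tagging began. Treating both sides is therefore fine, and you need no one-sided pulses.

Go ahead with your comparison. Count puncta per tubulin-positive area in healthy-looking axons at matched distances from the grooves, treating each independent culture as a replicate. Anisomycin defines the background, and the knockdown tests whether the signal belongs to IMPA1. If density exceeds background and falls with knockdown, you can report that the isolated axons synthesise IMPA1.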